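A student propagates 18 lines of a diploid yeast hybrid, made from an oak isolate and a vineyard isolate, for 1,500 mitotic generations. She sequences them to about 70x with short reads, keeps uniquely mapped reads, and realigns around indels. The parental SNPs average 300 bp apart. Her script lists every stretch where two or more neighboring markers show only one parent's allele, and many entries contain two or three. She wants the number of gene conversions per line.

Counting every entry would probably overstate conversion by treating diploid genotyping errors as events.

**1. Why doesn't agreement between neighboring SNPs prove an event?**

Neighbors share reads and can share alignment errors, even at 70x after careful processing. Real events are rare among tens of thousands of markers, so occasional miscalls matter. Runs of two or three are the least trustworthy.

**2. Which entries should she count?**

She should count runs of at least ten SNPs homozygous for the same parent, applying this minimum before merging and checking depth for deletions. Shorter runs remain candidates, with no mechanism assigned, unless independently confirmed. Ten markers span roughly 9 × 300 bp, or 2.7 kb, so she will miss some real conversions.

**3. How can she tell whether ten suits her data?**

Ten rests on limited evidence, so she should sequence all four spores of a tetrad from several lines. True homozygosity segregates 4:0, whereas 2:2 or occasionally 3:1 contradicts the call. She should group tracts by SNP count and adopt the smallest cutoff at and above which none is contradicted.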